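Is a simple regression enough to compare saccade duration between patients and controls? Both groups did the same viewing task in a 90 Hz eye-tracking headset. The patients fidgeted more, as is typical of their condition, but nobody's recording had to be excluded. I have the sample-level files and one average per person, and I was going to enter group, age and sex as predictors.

At 90 Hz, a saccade lasts roughly five samples, so even a tiny dropout can shorten or split it. If fidgeting causes more dropouts, patients can show briefer saccades without their eyes behaving differently. That remains measurement error even when fidgeting is a symptom, and passing exclusion doesn't prevent it.

Alongside your model, report `duration ~ group + age + sex + percent_invalid`, entering each person's percentage of invalid samples continuously. Give confidence intervals for both group effects and the loss slope. Claim robustness only if the difference survives. Otherwise, say you cannot distinguish it from tracking quality.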